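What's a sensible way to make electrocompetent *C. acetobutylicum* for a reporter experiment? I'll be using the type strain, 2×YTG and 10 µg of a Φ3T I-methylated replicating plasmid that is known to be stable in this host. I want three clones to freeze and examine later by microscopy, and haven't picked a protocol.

Best answer: Restriction is what people usually warn about, and your methylation covers that. You also have to choose how old the culture will be, which can matter because cells harvested later may accept DNA less readily. For libraries, taking five times more culture at OD600 0.2–0.25 and washing twice can raise yields enormously. Labs report mixed results, so anyone relying on that gain should measure it.

Low efficiency only hurts, though, if it leaves you with fewer clones than you need. Even at 2,000 per microgram, your DNA would give about 20,000, and you want three. Extra colonies would change nothing.

Use the classic method. Grow anaerobically to about OD600 1, wash once in ice-cold anaerobic sucrose-phosphate buffer, concentrate and pulse. Allow 1–3 hours of recovery, plate dilutions on selective medium, and restreak and verify your three colonies.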